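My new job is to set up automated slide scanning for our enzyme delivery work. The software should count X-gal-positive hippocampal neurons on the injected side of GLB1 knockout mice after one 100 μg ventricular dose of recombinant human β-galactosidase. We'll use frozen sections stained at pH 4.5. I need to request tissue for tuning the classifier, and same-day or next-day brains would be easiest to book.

A scanner can only count what has stained. At 3 or 24 hours I'd be tuning it on blue vessel-like structures, and mistaking empty neurons for failed delivery. These neurons stain at 48 hours. Since that timing has images behind it but no numbers, I want a small check first: two or three dosed knockouts at 24 hours and as many at 48, in one staining run with a neuronal marker, wild-type sections and untreated knockout sections. Provided it agrees, I'll request 48-hour brains for the classifier.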